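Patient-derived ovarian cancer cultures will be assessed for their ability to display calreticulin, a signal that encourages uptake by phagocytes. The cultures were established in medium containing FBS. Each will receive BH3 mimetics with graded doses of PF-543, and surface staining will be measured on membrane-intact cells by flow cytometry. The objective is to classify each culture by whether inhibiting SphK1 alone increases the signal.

Classification will be based on treatment in 5% delipidated FBS from the outset. Standard serum contains the kinase product sphingosine-1-phosphate (S1P), so a culture responsive to SphK1 inhibition could appear to need the micromolar doses that also block SphK2.

Cells will attach for 24 hours in complete medium, be rinsed, and receive 20–24 hours of treatment in delipidated or standard serum. Mimetic doses will be submaximal for each culture and medium, and PF-543 will also be tested alone. The endpoint is staining with mimetics plus 100 nM PF-543 divided by staining with mimetics alone in the same medium.

Cultures with ratios consistently above one in delipidated serum will be provisionally classed as responsive to SphK1 inhibition, pending genetic confirmation. Those still needing micromolar doses there, despite confirmed SphK1 inhibition, will be flagged for SphK2 or off-target effects. Cultures with only a micromolar response in standard serum will remain unclassified.

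Support for this approach comes from a single cell line, and delipidation removes more than S1P. We will therefore test for reversal with albumin-bound S1P at the standard medium's measured concentration.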